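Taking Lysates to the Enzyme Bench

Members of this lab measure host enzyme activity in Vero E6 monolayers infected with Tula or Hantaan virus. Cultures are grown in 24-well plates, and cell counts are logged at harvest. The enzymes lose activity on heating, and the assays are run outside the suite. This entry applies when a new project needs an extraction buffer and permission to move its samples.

Start with 0.5% NP-40 for 30 minutes at room temperature, and confirm it on infected cells before anything leaves. Harsher reagents offer no guarantee, as unheated 1% SDS can fail on monolayers despite working on free virus.

1. Treat replicate wells infected with your virus, using the final buffer, top cell count and lowest volume. This step matters most, because virus stock cannot stand in for cells.
2. Perform two cycles of dilution and 100-kDa ultrafiltration, since leftover detergent can harm the detection culture.
3. Process saline-treated infected wells alongside, and add a little virus to processed uninfected lysate. Both must grow, or handling losses and retained micelles could be hiding survivors.
4. Incubate the retentates with fresh cells for at least 7–9 days, passaging further where possible, so that rare survivors multiply.
5. Assay supernatants for immunostained plaques, because infected cultures often look healthy.
6. Abandon the treatment if even one replicate is positive, since any growth means survival.
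7. Obtain biosafety sign-off for those exact conditions. Evidence for NP-40 is sparse and does not cover tissues, detergent mixtures or other concentrations.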